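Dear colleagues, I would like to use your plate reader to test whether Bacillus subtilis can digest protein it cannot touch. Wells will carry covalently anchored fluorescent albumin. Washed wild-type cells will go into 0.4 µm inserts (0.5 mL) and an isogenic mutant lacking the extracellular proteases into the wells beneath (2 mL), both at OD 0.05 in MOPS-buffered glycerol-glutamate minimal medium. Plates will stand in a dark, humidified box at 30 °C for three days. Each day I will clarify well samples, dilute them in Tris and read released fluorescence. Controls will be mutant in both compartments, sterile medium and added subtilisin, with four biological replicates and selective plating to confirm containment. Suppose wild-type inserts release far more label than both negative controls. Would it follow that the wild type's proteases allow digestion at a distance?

Picture what can cross the membrane. Pores of 0.4 µm should retain Bacillus cells while passing secreted enzymes, which are only a few nanometres wide. The albumin is anchored below, so it cannot travel up to the wild type. We therefore need to ask what else could release label specifically when the wild type is overhead.

Escaped wild-type cells would defeat the argument, since they could touch the protein, but selective plating checks that directly. Label could also leach from the surface over three days, but covalent anchoring limits this and the sterile wells measure it. Added subtilisin shows that the anchored protein is accessible to cleavage.

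The mutant does touch the albumin, and some cells will probably lyse and spill intracellular proteases. However, the control with mutant in both compartments contains that background too. Could the wild type provoke much more lysis below? We cannot strictly exclude it, but the strains differ only in their extracellular proteases, and losing those tends to increase autolysis. A large excess of released label is much more simply explained by secreted enzymes diffusing through the filter.

We should also consider growth and the optical reading. Glycerol and glutamate feed both strains without any protein digestion, so the mutant control is not quiet merely because it starves. Clarifying removes scattering cells, MOPS and dilution in Tris limit pH effects on the dye, and the dark, humid box limits bleaching and evaporation. Fluorescent bacterial metabolites should be broadly similar between isogenic cultures. Dilution into the larger lower volume would weaken a real signal rather than create one.

So yes, with containment confirmed, I would be fairly confident that the wild type's proteases allow digestion of protein it cannot touch. Whether the cells can grow on the products is a separate question that you are not claiming to answer. The risk of a large false signal looks low, and we can go ahead as planned.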